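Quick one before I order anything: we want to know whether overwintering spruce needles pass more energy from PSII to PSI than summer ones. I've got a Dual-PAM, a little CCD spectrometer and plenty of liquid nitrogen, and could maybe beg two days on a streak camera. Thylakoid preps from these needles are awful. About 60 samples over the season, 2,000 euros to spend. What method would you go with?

I'd measure 77 K fluorescence induction on intact needles with your CCD. It needs no thylakoids, and because only PSII has appreciable variable fluorescence, the accompanying rise in PSI emission reports transfer.

- Dark-adapt needles for 30 minutes, keeping winter ones cold so they don't recover. Freeze a single layer in darkness.
- Record spectra from Fo to Fm under weak blue light, with a long-pass filter on the detector.
- Divide Fv/Fm near 750 nm by Fv/Fm at 690 nm. This estimates the share of PSI emission supplied by PSII, somewhat inflated by PSII's own far-red emission. That bias is smallest where Fv/Fm is lowest, which may differ in spruce, so check 730 to 780 nm in both seasons before fixing the wavelength.
- Sample six trees on ten dates. An LED, filters, branched fibre and dewar should fit your budget.

Before ordering much, pilot the most quenched needles you can get, using the Dual-PAM to find them. Winter quenching may leave too little variable fluorescence for a reliable ratio, and transfer from permanently quenched PSII is invisible to this method.

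So do ask for the streak camera, ideally one day per season with three or four trees. Faster PSII decay with a matching rise in PSI would be your strongest evidence.

If winter induction is flat, make that the main experiment and follow the season with 77 K spectra of frozen needle powder diluted in ice, though band ratios alone cannot prove transfer.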